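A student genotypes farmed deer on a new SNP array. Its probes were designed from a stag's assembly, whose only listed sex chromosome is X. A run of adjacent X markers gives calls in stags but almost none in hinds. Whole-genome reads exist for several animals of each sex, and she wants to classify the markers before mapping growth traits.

1. What is the usual approach, and why does it fail?

Markers are classed as X-specific or pseudoautosomal using a relative's boundary. That overlooks Y sequence, which can occupy megabases of a male's assembled X or autosomes.

2. What should she measure instead?

She should calculate local female:male read depth, normalised to autosomes with zeros included. Expect two for X-specific sequence, one for pseudoautosomal sequence, and under about 0.3 for candidate Y.

3. Is that threshold decisive?

No. Candidates need confirmation by male-specific PCR, and mismapped reads can lift real Y above it.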